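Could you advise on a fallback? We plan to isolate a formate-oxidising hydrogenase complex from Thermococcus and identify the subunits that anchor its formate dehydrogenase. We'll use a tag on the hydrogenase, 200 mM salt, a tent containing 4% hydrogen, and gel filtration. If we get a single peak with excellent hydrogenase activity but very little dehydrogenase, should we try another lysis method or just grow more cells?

Before either, consider that you are judging a whole assembly by one robust part. Getting something out of its surroundings can strip its exposed components while the rest looks healthy. Macrophages detached by prolonged warm enzyme treatment, for instance, stain more weakly for the surface protein CD11b, probably because it gets clipped. Your dehydrogenase could likewise be a casualty of preparation, and you would underestimate how much was originally bound. More cells might only give you more stripped core.

I would test the atmosphere, because of what happens with E. coli formate hydrogenlyase. Under hydrogen it retains hydrogenase activity and sheds almost all of its dehydrogenase, FdhF. Air preserves partial FdhF occupancy while cutting hydrogen uptake about twentyfold. Changing the lysis method alters neither outcome. The evidence is limited to that enzyme and the mechanism is unsettled, so for Thermococcus this is only a suspicion.

Divide one harvest, purify half in the tent and half in air, and keep lysis and buffers identical. Compare dehydrogenase per tagged subunit in the peak, confirming its identity by mass spectrometry. If air retains more, scale up that way for the contacts, and keep anaerobic material for activity measurements.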